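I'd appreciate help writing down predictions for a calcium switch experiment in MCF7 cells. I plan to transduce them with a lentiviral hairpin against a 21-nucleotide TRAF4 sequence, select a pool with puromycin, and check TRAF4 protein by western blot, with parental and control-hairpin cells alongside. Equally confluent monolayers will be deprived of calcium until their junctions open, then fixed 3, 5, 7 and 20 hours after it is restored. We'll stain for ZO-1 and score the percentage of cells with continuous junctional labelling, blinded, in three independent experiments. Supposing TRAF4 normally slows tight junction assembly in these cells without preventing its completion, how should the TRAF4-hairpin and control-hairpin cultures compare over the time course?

Let's draw percentage of cells with continuous ZO-1 against time after calcium restoration. If TRAF4 acts as a brake, removing it shifts the rising curve to the left. Since the brake doesn't prevent completion, both curves should reach a similar plateau.

Now suppose we reach the wrong conclusion despite a good blot and matching parental and control-hairpin cells. Working backwards, the step those checks cannot see is the hairpin silencing a second transcript. The blot establishes TRAF4 loss, and the control hairpin covers transduction and selection, but neither tests this sequence's specificity. To reverse or erase our prediction, an off-target effect would have to delay assembly at least as much as TRAF4 loss accelerates it. That is possible, but nothing here makes it likely, and using a pool also averages out integration-site effects. Rescue with hairpin-resistant TRAF4 would secure the attribution once we see a difference.

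We could also be fooled if knockdown cells retained more junctional ZO-1 during calcium withdrawal, giving them a head start. That would require appreciable continuous staining to survive, which is unlikely if we deprive both cultures until their junctions open. A coverslip fixed at time zero would document it. Equal confluence already deals with the main effect of any growth difference.

So we predict that TRAF4-hairpin cultures will have a higher percentage of cells with continuous junctional ZO-1 at 3 and 5 hours, and probably still at 7 hours, with the largest gap wherever the controls are partway through assembly. Control-hairpin cells should track parental cells. By 20 hours, the controls should have largely or completely caught up, leaving similarly high scores in all three cultures. That late convergence is what we expect from a change in assembly speed, and would not mean that the knockdown had failed.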